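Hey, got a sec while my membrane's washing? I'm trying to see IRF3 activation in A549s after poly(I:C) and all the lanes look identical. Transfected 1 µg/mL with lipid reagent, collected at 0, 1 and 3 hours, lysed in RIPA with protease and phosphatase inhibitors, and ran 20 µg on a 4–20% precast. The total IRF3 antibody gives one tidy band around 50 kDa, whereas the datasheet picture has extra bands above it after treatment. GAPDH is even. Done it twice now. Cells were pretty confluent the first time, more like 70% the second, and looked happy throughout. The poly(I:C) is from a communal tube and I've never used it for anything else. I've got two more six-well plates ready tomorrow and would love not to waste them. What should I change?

My best bet is that the gradient gel isn't resolving the small shift. A total antibody can also miss it when only a little of the protein is phosphorylated, so one band doesn't rule out activation. Probe for phospho-IRF3 (Ser386 or Ser396), blocking in BSA, and rerun leftover lysate on a 7.5% gel until 50 kDa is well down.

The other suspect is failed stimulation, since that communal tube is untested. Tomorrow, use one plate at 70 to 80% confluence for lipid only, communal poly(I:C) and fresh high molecular weight poly(I:C), transfecting 1 µg/mL and harvesting at 3 and 6 hours. Duplicate it on the second plate for IFNB1 or IFIT1 qPCR.

If transcripts rise but the blot stays flat, it's detection, and IRF3 nuclear staining is a good fallback. If only fresh stock works, bin the old tube. If neither works, change the lipid reagent and make the complexes in serum-free medium.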